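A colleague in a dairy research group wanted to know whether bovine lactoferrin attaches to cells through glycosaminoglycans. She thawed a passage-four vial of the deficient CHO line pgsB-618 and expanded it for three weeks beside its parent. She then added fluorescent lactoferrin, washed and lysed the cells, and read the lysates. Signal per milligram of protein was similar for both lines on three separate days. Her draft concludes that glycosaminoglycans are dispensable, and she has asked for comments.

The mutant spent three weeks in culture, and nobody checked its surface when binding was measured. Even an early-passage stock can contain cells that make heparan sulfate (HS), and these can dominate within weeks. How often this happens, and why, is not established, so she needs to test her own culture.

Lysates hide such a mixture, and repeats from one stock share the error. If a fraction f binds like the parent, the observed difference in means is (1 − f) times the true difference. At f = 0.9, only a tenth survives. The draft should call the result inconclusive until she has done the following.

1. Stain both lines with the anti-HS antibody 10E4 at the passage used for binding. Rest trypsinised cells in medium for about an hour first, and include a viability dye and a secondary-only control. Estimate f from the flow cytometry histograms. This step matters most.

2. If the mutant is mixed, plate 0.5–1 cell per well, confirm single colonies microscopically, and stain about twenty clones. Keep a negative clone and a positive sibling.

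3. Freeze both early and restain with each experiment.

4. Measure lactoferrin binding on ice by flow cytometry. Subtract each clone's unstained median, then subtract the negative clone's value from the positive clone's to estimate glycosaminoglycan-dependent binding.

5. Add heparin together with lactoferrin, starting at 0.03–3 µg per 100,000 cells, and compare with unsulfated hyaluronan. Selective inhibition supports recognition of sulfated glycosaminoglycans, although failed competition does not exclude it.

Binding that remains on negative cells should be called HS-independent, since other glycans may contribute. If the first step shows a uniformly negative mutant and a positive parent, she can skip cloning. Equal binding above assay background would then support HS independence under her conditions.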